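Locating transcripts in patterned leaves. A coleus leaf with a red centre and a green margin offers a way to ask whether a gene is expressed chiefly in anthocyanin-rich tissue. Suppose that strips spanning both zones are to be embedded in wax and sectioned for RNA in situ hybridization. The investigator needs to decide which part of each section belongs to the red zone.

Examine the sections before removing the wax, and photograph any red, noting which section each image shows. Solubility alone is a poor reason to assume that the colour has already gone. In snapdragon flowers, limited evidence shows that water-soluble pigments can remain visible in wax and then disappear during dewaxing and in situ processing. Coleus leaves may behave differently, but inspecting only the finished slides risks missing the opportunity. Hybridize as usual, and use whatever colour you recorded to guide your reading of the same section.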